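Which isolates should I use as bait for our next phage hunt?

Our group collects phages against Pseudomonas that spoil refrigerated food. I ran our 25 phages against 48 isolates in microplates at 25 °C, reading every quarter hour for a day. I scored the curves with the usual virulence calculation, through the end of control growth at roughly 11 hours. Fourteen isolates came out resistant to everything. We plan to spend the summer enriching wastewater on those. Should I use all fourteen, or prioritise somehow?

Your list of fourteen may include isolates that you can already kill, and you could spend the summer filling gaps that do not exist. Some phages let a culture grow normally until the control is stationary and only then lyse it. A collapse at hour 13 contributes nothing to a score that ends at hour 11.

You can settle this with the files you have.

1. Blank-correct the readings and take the area under each curve (AUC) from infection to 24 hours. Do this for all 48 isolates and all phages. This change matters most.
2. Compute R = AUC with phage/AUC of the same isolate without phage.
3. Treat R below 0.8 as suppression, after checking that control replicates do not stray that far by themselves. Regrowth seldom erases a strong early hit, because the area lost during hours of suppression still counts.
4. List speed separately, as the earliest time at which the ratio of accumulated areas goes below 0.8.
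5. Look at every pair whose call differs from your original one. A drop after the plateau indicates late lysis, whereas an early dip and recovery indicates regrowth. If any cultures are still falling relative to controls at the last reading, try a longer run on those.
6. Plate dilutions of the new hits, ideally from purified stocks, to rule out other inhibitors in the lysate. If no plaques appear, try 0.3% top agar, since jumbo phages may show nothing at 0.5%.
7. Sequence the phages you would rely on, and discount coverage from temperate ones.

Use the isolates that still have no confirmed phage as bait first, followed by those with only one.

The list may not shrink. Evidence for late lysis rests on a couple of related P. aeruginosa jumbo phages, so let your own curves show whether it applies.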